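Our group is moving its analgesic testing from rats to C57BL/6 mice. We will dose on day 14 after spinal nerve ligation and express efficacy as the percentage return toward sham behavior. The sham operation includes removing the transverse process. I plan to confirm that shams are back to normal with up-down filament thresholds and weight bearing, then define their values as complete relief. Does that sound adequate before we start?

Your definition of complete relief could include residual hyperalgesia. Rats given this sham operation can regain normal thresholds and stance yet respond excessively to stronger forces at two weeks. Even in rats the findings are mixed, so you need to check whether it happens in mice.

Include age-matched naive mice, and test both hind paws before surgery and on day 14 before dosing. Choose mouse-appropriate filaments extending well above threshold, noting passive paw lifting. Do not copy the rat maximum of 100 g.

Average five applications per force, scoring 0 for none, 1 for slight contraction, 2 for withdrawal, 3 for retreat and 4 for licking or biting. Integrate the portion of the curve above 1.2, from the force where that paw preoperatively reached 1.2 to your fixed maximum. Subtract the preoperative area from the day-14 area.

Compare this change in the shams' operated paws with the naive change. Unless the confidence interval excludes a meaningful excess, describe efficacy as return toward surgical controls, and use naive mice to represent normal sensitivity.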